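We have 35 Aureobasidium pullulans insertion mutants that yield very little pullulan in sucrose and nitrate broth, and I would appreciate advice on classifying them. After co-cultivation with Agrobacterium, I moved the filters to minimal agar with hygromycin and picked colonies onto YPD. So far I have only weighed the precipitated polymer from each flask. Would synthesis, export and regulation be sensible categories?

Add a nutritional category and test it first. Mutants unable to grow alone can survive on selection filters, conceivably nourished by bacteria and untransformed cells. Since little growth means little polymer, your screen would collect even rare ones.

Streak to bacteria-free single colonies, wash the cells, and spot equal numbers far apart on YPD, antibiotic-free minimal agar and your production medium. Compare with the parent after seven days. For strains needing YPD, see whether amino acids, vitamins, nucleobases or ammonium rescue biomass and pullulan together. Reserve your three categories for normal growers.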